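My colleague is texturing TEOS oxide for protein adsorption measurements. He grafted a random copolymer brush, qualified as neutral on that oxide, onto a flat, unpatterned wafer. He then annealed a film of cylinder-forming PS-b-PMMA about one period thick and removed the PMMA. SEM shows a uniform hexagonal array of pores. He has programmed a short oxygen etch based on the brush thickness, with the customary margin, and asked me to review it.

The short etch is appropriate. Thick PS plugs are a concern inside templates whose walls favor PS while the floor favors PMMA, as can happen with a styrene-rich brush on carbon and TEOS. There, PMMA spreads across the bottom and its attached PS blocks cut off the cylinder.

This wafer has no sidewalls, and its brush is neutral on the actual substrate, so the standing cylinders should reach the brush. He should run the directional oxygen step as programmed, etch the oxide, and inspect the texture after stripping.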